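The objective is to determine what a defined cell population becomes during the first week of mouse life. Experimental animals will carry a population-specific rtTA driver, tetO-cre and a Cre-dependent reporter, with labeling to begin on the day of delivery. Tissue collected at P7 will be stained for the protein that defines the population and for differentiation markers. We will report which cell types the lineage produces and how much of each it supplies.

Administer doxycycline directly to each newborn at P0, as a single 100 mg/kg intraperitoneal injection, and maintain the dam on 625 mg/kg doxycycline chow from then until P7. The injection volume in microliters equals 100 times body weight in grams, divided by the concentration in mg/mL. Withhold the drug during gestation to avoid capturing embryonic lineages.

Treating only the dam, whether by food or by needle, makes induction depend on milk. Chow alone reportedly labels far fewer cells, presumably for that reason, and would understate the lineage's contribution. The evidence is narrow, so a new driver or tissue requires a pilot comparing routes.

Analyze efficiency first, as the proportion of cells expressing the defining protein that also carry the reporter. Undosed animals of identical genotype should show only occasional labeling. Poor coverage calls for a review of injection technique, followed by a pilot of repeated doses. Analyze fate separately, as the proportion of labeled cells bearing each marker, because fate proportions can look normal even when few cells are labeled. Attribute all results to driver expression over the full week.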